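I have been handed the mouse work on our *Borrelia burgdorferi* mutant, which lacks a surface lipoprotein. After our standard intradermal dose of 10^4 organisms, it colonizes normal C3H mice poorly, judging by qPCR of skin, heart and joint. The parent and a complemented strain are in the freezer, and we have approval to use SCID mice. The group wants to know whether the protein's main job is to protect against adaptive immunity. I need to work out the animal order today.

My first thought is to repeat 10^4 in SCID mice, but what would a match tell me? A permissive host may let even a poor colonizer establish itself and catch up. I could credit the protein with immune evasion when a tenfold lower dose would have exposed a large defect. So the order must cover more than one dose.

First, I will pilot parent and mutant in SCID mice at both 10^4 and 10^3. I want a dose where the parent infects reliably, its burdens sit well above the detection limit, and the strains separate. If none separates them, I will report the range tested. The evidence for this masking is limited, and the likely explanation, a ceiling on burden, is untested, so the pilot is my own check.

Next, I will confirm in fresh animals, about ten per group, including the complemented strain to tie the defect to the gene. Every dose goes in the report, even those showing no difference.

To say how much immunity contributes, I need normal mice at the same doses. For each tissue and host, the gap is mean log10 parent burden minus mean log10 mutant burden. I will test the strain-by-host interaction at each dose. Comparing SCID mice at 10^3 with our old mice at 10^4 cannot measure that contribution, and an undetectable mutant gives only a lower bound on the gap.

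I also need inoculation-site skin from normal mice around day three, before adaptive responses develop, and serum later. Failure to seroconvert would suggest that infection never became established.

If the defect persists in SCID mice, the protein does something independent of adaptive immunity, though it might also aid evasion. I will favor immune dependence only if the strains stay equivalent near the parent's infectious threshold and the defect in normal mice emerges alongside adaptive responses.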